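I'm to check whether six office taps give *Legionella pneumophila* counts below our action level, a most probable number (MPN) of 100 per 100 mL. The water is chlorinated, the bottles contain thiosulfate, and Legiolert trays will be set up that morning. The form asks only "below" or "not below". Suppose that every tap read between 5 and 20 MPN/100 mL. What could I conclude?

The obvious worry is chlorine killing cells in transit, but the thiosulfate neutralizes it.

What catches my eye is that one visible change defines the species. Any other organism producing it gets added to the tally. With Legiolert, such bacteria can saturate one tap's trays while a neighbouring point reads truly. To report concentrations or judge a treatment, I'd confirm random positive wells from every tray.

To mislead me here, though, those extra wells would have to carry a result across the action level. They can only raise it, and these readings would already be well under. If every well were real, the taps would pass, and if some were false, they'd pass by more. I'd enter "below" for all six, with no further testing.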